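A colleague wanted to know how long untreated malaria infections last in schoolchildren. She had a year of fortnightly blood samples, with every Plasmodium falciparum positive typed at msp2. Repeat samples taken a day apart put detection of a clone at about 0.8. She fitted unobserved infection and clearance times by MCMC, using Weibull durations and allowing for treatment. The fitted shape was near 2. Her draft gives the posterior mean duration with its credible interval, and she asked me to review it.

First establish whether this parasite can return from the liver with the same genotype, because that decides how the estimate should be read. In vivax it can. A model that allows such relapses, given only one locus, tends to cut long infections into short episodes. It then underestimates both blood-stage duration and time to relapse, and its duration is best reported as a probable lower bound.

These infections are falciparum, which forms no dormant liver stages. Her model has no relapse process with which to join short episodes, so that concern does not apply.

Falciparum duration is generally recovered by this kind of fit. The exceptions are low detectability and a small Weibull shape, either of which can pull the estimate down. Neither is suggested by her paired samples or fitted shape, and she has already allowed for treatment.

After the routine checks of convergence and fit, she should report the posterior mean and its two-sided credible interval as drafted, describing it as the duration detectable by genotyping.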